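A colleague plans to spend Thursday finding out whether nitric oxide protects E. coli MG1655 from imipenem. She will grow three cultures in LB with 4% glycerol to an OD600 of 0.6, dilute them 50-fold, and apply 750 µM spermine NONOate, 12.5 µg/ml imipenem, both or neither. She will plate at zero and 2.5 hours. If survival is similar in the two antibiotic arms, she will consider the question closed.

Review: The doses, growth phase and timing are sensible, but the stopping rule could make her miss a large effect. With these reagents, E. coli can be barely protected in rich broth while most cells survive in minimal glucose medium. Salmonella behaves likewise. Only one strain of each underlies that knowledge, so she should see what her own stock does.

She should grow three more cultures in minimal E salts with 0.4% glucose, dilute them into that same medium and apply all four treatments. This matters more than further LB replicates. She should also add LB tubes with 50 µM CCCP, with and without imipenem, to confirm that protection is detectable.

For each medium, she should calculate final over initial counts and compare the two antibiotic arms. Provided that imipenem kills, CCCP protects and the donor alone is not lethal, much better rescue in minimal medium means medium-dependent tolerance. No rescue in either requires a check of NO delivery. I recommend going ahead on Thursday with both media and stating each in the conclusion.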